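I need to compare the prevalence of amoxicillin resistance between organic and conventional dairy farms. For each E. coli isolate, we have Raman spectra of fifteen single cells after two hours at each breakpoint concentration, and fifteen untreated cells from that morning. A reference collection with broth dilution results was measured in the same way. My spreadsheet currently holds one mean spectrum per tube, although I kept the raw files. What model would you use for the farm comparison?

Use logistic regression with farm type as a predictor and a random intercept for farm, but first rebuild the resistance calls from your raw files. Amoxicillin near the inhibitory concentration can push susceptible cells in opposite directions along the same bands while leaving others unaltered. Their mean resembles the control, which would inflate your prevalence. Linear classifiers also struggle, because responders flank the unchanged cells.

1. Background-correct and normalise the spectra, then subtract the isolate's same-morning control mean from every cell, controls included.
2. Fit a radial-kernel support vector machine to susceptible references, with untreated cells as "no effect" and cells at inhibitory doses as "effect".
3. Classify the farm cells individually and take each tube's majority. An "effect" majority at the susceptible breakpoint means susceptible, and a "no effect" majority at the resistant breakpoint means resistant. Retest anything unresolved or contradictory.

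Evidence across diverse strains is thin, so check isolates from both farm types by broth dilution before fitting the regression. Unequal error rates could create a false difference between them.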